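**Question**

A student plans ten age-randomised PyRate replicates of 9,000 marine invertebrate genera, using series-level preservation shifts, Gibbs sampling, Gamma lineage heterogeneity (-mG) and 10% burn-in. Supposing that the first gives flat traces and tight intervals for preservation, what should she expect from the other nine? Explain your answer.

**Model answer**

Her only evidence would be consistency within a run. Influences that last a whole run add no scatter to it, so such consistency can overstate reproducibility. Similarly, a person's bias towards shapes or details can agree between halves of a directed-attention test but retest poorly, probably owing to temporary states.

Here the lasting influence is probably a chain's confinement to part of the posterior. On large datasets, Gibbs with -mG can give false convergence, so the other nine may look equally stable at very different rates. Neither size nor direction is predictable, and pooling would pass this off as age uncertainty.

She should remove -mG, which brings Gibbs into near-exact agreement with Metropolis-Hastings, and disclose that lineages then share rates. Before reporting anything, she should compare all ten replicates series by series.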